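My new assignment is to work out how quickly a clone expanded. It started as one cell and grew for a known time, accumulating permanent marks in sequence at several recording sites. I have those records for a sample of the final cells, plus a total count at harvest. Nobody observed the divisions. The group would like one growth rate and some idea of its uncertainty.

Above all, I need to estimate the tree's shape and timing in the same fit. Freezing a UPGMA tree and re-dating it with an editing model looks economical, yet it can more than double the answer. The suspected cause is that misassigned cells demand almost unmarked ancestors, squeezing divisions toward the start.

So I'll run SciPhy with per-tape rates, unequal insertion probabilities and the origin at the culture duration, T. A thousand cells takes around two weeks. Failing that, I'll simply scale an order-aware UPGMA tree by T/root height and fit a birth-death-sampling model on those dates. That neglects tree uncertainty and may break down if recording saturates or changes pace.

I'll leave the sampling fraction free, then compare with fixing it at sample size over total count, a choice that can introduce its own bias. My result is r, birth minus death, with an interval.

These errors haven't been widely characterized, so I need my own checks: exp(rT) should approximate the harvest count, and ln(2)/r should be a believable doubling time.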